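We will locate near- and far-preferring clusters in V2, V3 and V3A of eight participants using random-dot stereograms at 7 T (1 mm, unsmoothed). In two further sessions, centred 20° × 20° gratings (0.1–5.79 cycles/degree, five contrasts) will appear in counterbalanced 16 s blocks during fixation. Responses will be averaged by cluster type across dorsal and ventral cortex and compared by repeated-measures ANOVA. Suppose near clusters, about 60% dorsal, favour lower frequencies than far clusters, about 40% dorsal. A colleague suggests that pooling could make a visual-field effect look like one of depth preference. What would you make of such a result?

I can put a size on the colleague's suggestion. If only location mattered, the near average would be 0.6 dorsal plus 0.4 ventral, and the far average the reverse. Their difference would be just 0.2 times the dorsal–ventral difference. Producing even a quarter-octave shift would therefore need roughly 1.25 octaves between dorsal and ventral cortex, more than a twofold difference in preferred frequency. At matched eccentricity I would expect a few tenths of an octave at most, leaving a rough artefact of 0.05 octave or less. That matters only if the observed effect is itself tiny.

I would also consider eccentricity, because preferred frequency changes severalfold across a grating extending 10° from fixation. A systematic offset between cluster types could matter, but interleaved clusters should sample similar eccentricities, and nothing here indicates otherwise.

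I would read a clear difference as most likely a real association between near preference and lower spatial frequencies, with the 60:40 imbalance contributing little. The same data can confirm this: I would compare near with far separately in dorsal and ventral V2 and V3, and split V3A by retinotopy because it represents both upper and lower fields. I expect the difference to persist within each.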